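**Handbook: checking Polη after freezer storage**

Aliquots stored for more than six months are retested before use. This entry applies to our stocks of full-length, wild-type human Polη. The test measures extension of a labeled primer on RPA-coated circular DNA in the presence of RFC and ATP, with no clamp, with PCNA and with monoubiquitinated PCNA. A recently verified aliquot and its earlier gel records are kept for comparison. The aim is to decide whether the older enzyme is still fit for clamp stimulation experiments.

1. Confirm the construct on the label, because it determines the expected result. Polη lacking all three PIP boxes is inhibited by either loaded clamp, apparently through obstruction of the primer end. These stocks are wild type and retain the internal boxes that overcome this, so the usual requirement for stimulation applies.
2. Assay the stored and verified aliquots from one reagent mix for 10 minutes at 30°C. Shared reagents let you separate an enzyme fault from a loading fault.
3. Record the fraction of primers extended past a fixed length, keeping the reactions below saturation so that gains remain visible.
4. Compare the lanes without clamp, since these report catalytic activity alone.
5. Divide each clamp fraction by its matching no-clamp fraction. Pass the aliquot if basal activity is normal, PCNA raises extension and monoubiquitinated PCNA raises it further, all within the range of past verified runs.
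6. Replace an aliquot that repeatedly fails while the reference passes. If both fail, check RFC, ATP and the clamps first, because both reactions depend on them.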